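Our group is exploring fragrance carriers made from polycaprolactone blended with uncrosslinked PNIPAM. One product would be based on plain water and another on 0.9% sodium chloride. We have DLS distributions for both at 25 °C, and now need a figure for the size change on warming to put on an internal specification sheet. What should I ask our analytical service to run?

Request a direct jump from 25 to 60 °C at 10 °C/min or faster, with the sample's actual rate recorded. A default temperature scan may miss most of the change, because uncrosslinked PNIPAM particles tend to finish larger when heated slowly, and in water that difference outlasts long holds.

Ask for five cold readings and five hot ones, starting about 30 seconds after reaching temperature, with equal concentrations in both media. The saline sample must be read promptly, as salt can keep hot PNIPAM clumping for hours. Later timed readings, compared with the water sample, will reveal this. Have them check recovery at 25 °C through three to five cycles, although it may fail in saline.

The sheet should list 100 × (1 − hot diameter/cold diameter) together with heating rate, distribution weighting, medium and elapsed time since heating.

Order a separate scan for the transition, at each degree from 30 to 36 °C and then 38, 40 and 60 °C. Rate dependence is unconfirmed for your blend, and comparing the two endpoints in water will test it.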